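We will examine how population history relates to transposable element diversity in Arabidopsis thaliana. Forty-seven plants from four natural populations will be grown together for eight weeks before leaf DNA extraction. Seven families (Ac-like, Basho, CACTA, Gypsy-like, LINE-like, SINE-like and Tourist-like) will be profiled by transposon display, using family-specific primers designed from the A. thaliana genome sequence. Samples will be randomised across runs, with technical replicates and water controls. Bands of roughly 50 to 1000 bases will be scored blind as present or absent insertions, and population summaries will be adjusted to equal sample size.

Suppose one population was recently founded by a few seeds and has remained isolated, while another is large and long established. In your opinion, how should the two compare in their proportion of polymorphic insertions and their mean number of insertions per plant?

An insertion carried by one of these plants passes from the seed into essentially every leaf cell. During eight weeks of growth, most elements remain methylated and silent. Handling or harvest stress might induce transcription, but a new insertion would have to occupy a substantial share of the sampled cells to give a reproducible band. Rare somatic events will not do so, and the extracted DNA should still represent the inherited state.

During PCR, a primer could anneal to an unrelated sequence and produce a false insertion band. To obscure the comparison, such products would have to make up much of the profile. Family-specific primers designed from this species make that unlikely, and stray genomic bands would have passed through the same founding event, so they would tend to show the same loss of diversity. Sequencing a few bands would confirm their identity.

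Founding removes many rare insertions, but it also raises the frequency of those the founders happened to carry. Each founder brings a full complement, and because A. thaliana mostly selfs, its descendants retain nearly that number. Weaker selection in a small population could eventually allow accumulation, but a recent founding leaves too little time.

The recently founded population should therefore show a clearly lower proportion of polymorphic insertions, with fewer distinct bands overall and more shared by every plant. Its mean number of insertions per plant should be about the same as in the established population, shifted modestly either way by the particular founders.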